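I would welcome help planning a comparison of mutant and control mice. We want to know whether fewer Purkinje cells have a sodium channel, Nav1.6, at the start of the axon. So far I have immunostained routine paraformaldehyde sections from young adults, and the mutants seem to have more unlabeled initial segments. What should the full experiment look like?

Start with detection, because adding animals would only make a staining bias look more convincing. Paraformaldehyde probably masks epitopes, and faint labeling can create a genotype gap where both groups actually have channel in nearly every segment. Hold off even on saying that levels are lower.

Switch to perfusion with PBS and then pH 5.0 fixative containing 3% glyoxal, 0.75% acetic acid and 20% ethanol, followed by overnight postfixation. On 20 µm control cryosections, try Nav1.6 antibodies and dilutions until almost all Purkinje segments label. This pilot matters because glyoxal does not rescue every antibody, and its advantage over light paraformaldehyde fixation or antigen retrieval is unestablished here.

Use Kv1.2 as your guide. It marks the pinceau wrapped around each segment and avoids the granule layer clutter of ankyrin-G. Provided both groups have pinceaux, score blind and divide each mouse's Nav1.6-positive segments by its Kv1.2-identified segments, multiplying by 100.

Should the gap close, report similar positive fractions, and leave conclusions about function to recordings.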